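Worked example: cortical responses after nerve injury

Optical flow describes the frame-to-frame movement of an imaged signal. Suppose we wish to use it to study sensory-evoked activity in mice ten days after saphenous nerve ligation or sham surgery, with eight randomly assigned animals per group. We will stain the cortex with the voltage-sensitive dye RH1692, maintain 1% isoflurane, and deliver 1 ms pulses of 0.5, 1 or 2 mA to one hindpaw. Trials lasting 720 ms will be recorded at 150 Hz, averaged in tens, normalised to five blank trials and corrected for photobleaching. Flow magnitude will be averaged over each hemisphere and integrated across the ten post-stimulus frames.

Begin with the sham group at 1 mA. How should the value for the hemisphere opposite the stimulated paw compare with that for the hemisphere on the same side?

I begin with the anatomy. Hindpaw input crosses before reaching the cortex, so a 1 mA pulse should activate the opposite hindlimb area after roughly 15–25 ms, with activity then spreading into neighbouring regions. The same-side hemisphere is recruited largely through the corpus callosum, and its response should be later, weaker and less extensive.

I next ask whether optical flow will preserve that difference. The method was developed for moving objects that keep their brightness, whereas a dye signal brightens and fades in place as well as spreading. It also estimates velocity, so a faint wave could in principle score as highly as a strong one, and noise can generate vectors in quiet cortex. To erase the asymmetry, however, those effects would have to outweigh the greater area and duration of activity on the opposite side. Cortical responses do provide moving fronts to track, averaging ten trials reduces noise, and the usual regularised algorithms shrink vectors where gradients are weak. Averaging over the whole hemisphere should therefore favour the side with earlier, wider spread, although I would not read the value as a pure conduction speed.

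The window is my other concern. Ten frames at 150 Hz cover about 67 ms, which omits later propagation. That still includes the onset and main early spread of the contralateral response, while cutting off proportionally more of the delayed ipsilateral one. The window therefore affects the size of the difference, but it tends to reinforce its direction. It would matter more for a claim about total propagation than for this early comparison within sham animals.

I expect the integrated flow magnitude to be clearly greater in the hemisphere opposite the stimulated paw. The same-side value should be smaller but above zero, reflecting delayed callosal recruitment plus some noise, and the exact ratio will depend on the algorithm and window.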